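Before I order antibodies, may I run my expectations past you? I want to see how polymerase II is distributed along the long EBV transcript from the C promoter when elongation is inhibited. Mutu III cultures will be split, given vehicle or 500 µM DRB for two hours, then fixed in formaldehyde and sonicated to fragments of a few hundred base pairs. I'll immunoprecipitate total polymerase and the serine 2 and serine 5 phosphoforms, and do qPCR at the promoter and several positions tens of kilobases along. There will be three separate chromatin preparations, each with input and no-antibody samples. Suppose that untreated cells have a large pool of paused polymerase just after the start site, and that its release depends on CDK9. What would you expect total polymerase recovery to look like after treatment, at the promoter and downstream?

Suppose we saw downstream polymerase disappear and wrongly credited blocked pause release. What would input and no-antibody samples miss? They cannot tell us whether DRB stopped polymerase loading. At 500 µM it can affect kinases besides CDK9, but its main transcriptional action comes after initiation. To mislead us, it would have to largely abolish loading, which is unlikely, and we would see the promoter signal collapse in our own measurements.

Could we instead have fixed too early? Polymerases already past the pause keep moving, at roughly 2–4 kb per minute. They would clear even 100 kb in under an hour, so two hours is ample.

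We should therefore expect total polymerase to remain high at the promoter, perhaps rising, while recovery tens of kilobases downstream falls towards background. A large promoter increase isn't required, because the pause site is already well occupied and paused enzymes turn over. The promoter-to-body ratio should rise clearly. Serine 2 signal should fall, with promoter serine 5 better preserved, though it may decline at this dose. For total polymerase, we should order an antibody against the RPB1 N-terminus so that recovery does not depend on phosphorylation.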